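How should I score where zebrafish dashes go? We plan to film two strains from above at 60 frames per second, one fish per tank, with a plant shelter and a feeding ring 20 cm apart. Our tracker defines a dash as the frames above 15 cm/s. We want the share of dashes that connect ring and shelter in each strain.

Best answer: Identity swaps are the usual headache in fish tracking, but with one fish per tank you can't have any.

Think instead about your events being bounded by a threshold while your question concerns their ends. Anything that builds up and dies away begins before it crosses a cutoff and finishes after it drops back, so the record holds only its peak. A fish might ease away from the ring, dash, and glide into the plants. That would register as activity at the ring or in open water, and a strain that glides farther could seem to commute less.

A dash may be just the fastest piece of a trip, so assign zones with the surrounding track included. Start with 1 s on each side, and label each path ring, shelter, both or neither. That margin comes from rats, so check when your fish's dash-aligned speed returns to baseline, and confirm it on video. Report the labels with and without the margin, which will show how much it matters in your tanks.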